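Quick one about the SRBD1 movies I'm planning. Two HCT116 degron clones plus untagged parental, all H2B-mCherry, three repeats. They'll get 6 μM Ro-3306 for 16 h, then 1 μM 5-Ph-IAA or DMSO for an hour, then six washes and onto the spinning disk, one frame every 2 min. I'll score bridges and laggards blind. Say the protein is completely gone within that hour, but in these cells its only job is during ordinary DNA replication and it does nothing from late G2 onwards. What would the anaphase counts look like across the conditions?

I start with where the cells are when SRBD1 disappears. Ro-3306 blocks CDK1 while allowing replication to proceed, so over 16 hours most cycling HCT116 cells finish S phase with SRBD1 present and wait in late G2. Removing a replication-only protein then should leave their chromosomes unharmed.

I do wonder about stragglers, since 16 hours is slightly less than a typical cycle and some cells could still be replicating when 5-Ph-IAA arrives. To change the counts, they would have to supply a sizeable share of the scored anaphases. But they must finish S phase and traverse G2, which takes hours, whereas the arrested cells should reach anaphase within roughly 30 to 120 minutes of washout. They should contribute very little to that first wave.

I also expect the arrest itself to cause some bridges and laggards. That background is shared by the DMSO and 5-Ph-IAA arms, so it would raise both without creating a depletion effect.

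So I would expect essentially the same fraction of abnormal anaphases with 5-Ph-IAA as with DMSO in both degron clones, and likewise in the parental line. Baselines may differ somewhat between lines and exceed those of unsynchronised cells, making the comparison within each line the useful one. I would score the first wave, roughly the first two hours, because later divisions could include cells depleted during S phase. A clear first-wave increase confined to the depleted clones would argue against a replication-only role.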